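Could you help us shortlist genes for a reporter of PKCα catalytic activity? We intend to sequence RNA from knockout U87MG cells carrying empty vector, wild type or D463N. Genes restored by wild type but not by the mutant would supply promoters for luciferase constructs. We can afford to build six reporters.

Add a D463H arm before you sequence, and match all three proteins near the endogenous level by immunoblot. Both mutants lack activity, yet you should expect D463H to mimic or exaggerate wild type's transcriptional effects while D463N diverges. Your filter could thus select promoters that respond without any PKCα catalysis. Lower D463N abundance could also be responsible for that divergence, which is why matching matters.

Different labs get different results, so establish how the mutants behave in your cells. Treat with 500 nM PMA for 0, 4 and 24 hours, then assess dephosphorylation, protein loss and solubility in 1% Triton X-100. Give more weight to the mutant resembling wild type, most likely D463H.

Set aside any gene that either mutant restores. Flag responses that exceed wild type, since a gain of function could be masking a normal need for catalysis. For the remaining genes, measure the mutants' ATP binding and follow with acute inhibition, bearing in mind that ATP-competitive drugs can alter conformation too. Build your six reporters from inhibitor-sensitive genes that only wild type restores.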